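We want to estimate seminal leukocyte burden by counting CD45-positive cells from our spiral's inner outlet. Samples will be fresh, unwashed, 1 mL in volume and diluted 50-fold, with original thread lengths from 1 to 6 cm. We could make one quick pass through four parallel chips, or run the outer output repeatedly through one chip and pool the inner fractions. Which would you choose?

Immature germ cells are easily mistaken for leukocytes, but your CD45 stain distinguishes them.

What matters more is that you would treat capture efficiency as constant while the carrier fluid varies between specimens. Where a fluid's contents influence sorting, a difference in consistency can pass for a difference in abundance, and dilution need not erase it.

Your runny samples should separate at once. In the stringiest, however, over four fifths of leukocyte-sized beads can escape through the sperm outlet, probably because surviving gel displaces them from the inner wall. Expect some interference at 2 to 4 cm too. Sperm focus normally throughout, so a single pass could look fine while making viscous samples seem low in leukocytes.

Choose the single chip with recirculation. In viscous semen, the opening pass or two mostly prepare the fluid, and effective separation follows. Parallel chips also add dead volume, which could cost you one of those later passes. Keep the washed-cell flow rate and start with four passes, taking 50 mL down to about 3 mL. In test runs, add fluorescent 10-µm beads, count them after every pass and watch for their return to the inner wall. Before trusting the pooled count, check that few CD45-positive cells remain in the final outer fraction, and dilute further or prewash if focusing has not recovered.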